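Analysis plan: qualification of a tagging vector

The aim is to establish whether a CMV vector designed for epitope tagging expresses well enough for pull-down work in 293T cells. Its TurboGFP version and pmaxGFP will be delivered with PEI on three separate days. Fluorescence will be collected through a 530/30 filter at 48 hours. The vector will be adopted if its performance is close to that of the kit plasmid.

Test article. Before transfection, TurboGFP will be replaced with the reporter insert from pmaxGFP. In transiently transfected 293T cells, TurboGFP yields lower intensity and a lower positive fraction than the kit protein. Comparing the existing plasmids would therefore charge a reporter difference to the tagging backbone, however many replicates were run.

Controls and outcomes. Each day's plate will contain the rebuilt vector, unmodified pmaxGFP and a nonfluorescent plasmid, at 2 μg DNA per well of a six-well dish. Analysis will be restricted to intact cells, with the nonfluorescent sample defining the threshold. Percent positive and mean intensity of positives will each be expressed relative to that day's pmaxGFP value. The percentage will be reported as detectable expression, since it omits dim cells that received DNA.

Decision rule. Only constructs sharing the identical insert will enter the comparison. A deficit that persists after the replacement will be followed up by testing the promoter and intron first. If the rebuilt vector is about equal to pmaxGFP on both outcomes, it will be adopted without redesign.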